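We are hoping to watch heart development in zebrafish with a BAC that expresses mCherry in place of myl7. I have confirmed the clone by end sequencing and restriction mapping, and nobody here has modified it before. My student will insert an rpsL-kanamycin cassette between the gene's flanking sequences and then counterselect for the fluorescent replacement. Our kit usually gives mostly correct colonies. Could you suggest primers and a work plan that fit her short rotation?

Have her make two intermediates side by side, one for each cassette orientation. The kit's usual efficiency says little about whether a particular intermediate will persist in E. coli. Even a removable cassette with its own promoter can be recoverable in only one direction. Human transthyretin favors the direction opposing the gene, but that lone example cannot settle myl7, and an extra primer pair costs less than starting over.

Call the 50 sense bases preceding the start codon U and the 50 following the stop codon D. Reading the cassette from promoter to kanamycin end, call its first 24 bases A and its last 24 B. With rc meaning reverse complement, order these, written 5′ to 3′:

- For the opposing direction, use U + rc(B) and rc(D) + A.
- For the matching direction, use U + A and rc(D) + rc(B).

She should screen both junctions with primer pairs suited to each design, confirm by pulsed-field digest, and retransform into a fresh streptomycin-resistant strain. Whichever version stays intact and streptomycin sensitive on regrowth goes forward. She can then restore recombineering, exchange in mCherry facing the same way as myl7, and finish with retransformation, digestion and sequencing.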